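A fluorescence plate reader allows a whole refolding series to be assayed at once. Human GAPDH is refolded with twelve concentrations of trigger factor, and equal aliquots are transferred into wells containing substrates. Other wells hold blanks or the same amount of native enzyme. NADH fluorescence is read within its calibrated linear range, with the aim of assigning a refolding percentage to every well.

Fitting the first few minutes of every well increasingly underestimates yield as chaperone rises. Fluorescence climbs at a rate proportional to Y × a(t), where Y is the recoverable enzyme and a(t) is its assembled fraction. Chaperone rebinds nearly folded subunits, keeping a(t) below one for ten minutes or longer at high concentrations. Slope measures Y only as a(t) approaches one.

Therefore, with substrate in excess, read until no well is still accelerating. Fit each well's steepest sustained linear segment, subtract the blank slope, and express the result as a percentage of the native value obtained likewise.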